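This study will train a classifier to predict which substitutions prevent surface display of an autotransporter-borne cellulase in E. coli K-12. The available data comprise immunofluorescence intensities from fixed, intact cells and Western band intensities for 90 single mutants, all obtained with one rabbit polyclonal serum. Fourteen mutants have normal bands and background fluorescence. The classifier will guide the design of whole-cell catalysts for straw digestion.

Export labels will be verified before training. The fourteen dark mutants will initially be coded "not detected by this antibody". A substitution can apparently conceal a folded passenger's epitopes without affecting export or recognition after denaturation, so fluorescence labels could teach the classifier to predict antibody binding.

Each dark mutant will undergo two tests in the same strain. First, intact, unfixed cells at 10^9 cells/mL will receive proteinase K, initially 20 µg/mL at 37°C, for a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Stopped digests will be blotted beside untreated samples. Second, a distant triple FLAG tag will be stained on intact cells, with expression checks and untagged and export-defective controls.

Demonstrated exposure, preferably in both tests, will be labeled exported. A defective label will require expression, protection from shaving, digestion after permeabilization, and neither surface tag nor release. Conflicting cases will be withheld from training. Because the frequency of hidden epitopes is unknown, no assumed error rate will replace these tests.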